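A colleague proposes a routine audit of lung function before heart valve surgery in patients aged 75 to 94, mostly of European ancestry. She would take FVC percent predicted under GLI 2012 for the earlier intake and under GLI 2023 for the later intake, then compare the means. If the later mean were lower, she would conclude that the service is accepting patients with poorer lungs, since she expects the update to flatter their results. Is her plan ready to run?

Calculate both references for every patient's age, sex and height before comparing the intakes. Her assumption runs backwards for the oldest patients. GLI 2023 has a slower late-life FVC decline, and at average height its prediction passes all four GLI 2012 groups at roughly 78 in women and 91 in men. Taller patients pass that point sooner. Beyond it, identical lungs score lower after the update, so an intake with many very old women could look worse through the equation alone.

She should plot predicted volumes and their relative annual change by age and sex to see who moves in which direction. Next, she should multiply each earlier percentage by that patient's old prediction divided by the new prediction, putting both intakes on GLI 2023.

She should also score everyone with GLI 2012 Other, the four-group average, which preserves the 2012 age trajectory and requires no ancestry assignment. It has not been shown to be more accurate, so it belongs alongside GLI 2023. Return the plan for revision, with the intake comparison to be reported once under each reference.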